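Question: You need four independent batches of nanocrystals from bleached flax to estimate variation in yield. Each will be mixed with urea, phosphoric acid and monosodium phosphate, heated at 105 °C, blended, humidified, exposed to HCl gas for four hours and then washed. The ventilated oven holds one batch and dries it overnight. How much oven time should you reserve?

Model answer: The quoted time describes drying, yet the material moves on unpurified. Where a slower chemical change accompanies evaporation, scheduling by dryness sends unfinished material forward, and replication just repeats the error.

Here the slower change is urea decomposition. Undercured, unwashed cotton turns irreversibly black almost immediately in room-temperature HCl gas, probably owing to urea or its products. Flax should be suspected of doing likewise, so four overnight runs could give no meaningful yields.

Reserve about twelve days, allowing 72 hours per batch, because mass loss takes two to three days with cotton. Weigh the first flax batch at intervals until it nearly stabilizes, close to its initial dry solids less the urea, and disregard whiteness. Test a small portion in HCl, curing longer if it blackens. Use that curve to adjust the other three bookings, keeping the load and layer depth the same.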